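Dear colleague,

Light scattering is meant to tell vaccine developers whether an antigen fused to a self-assembling peptide has formed particles. Yet a fusion that looks unassembled can still induce much stronger antibody responses than the antigen alone, possibly by assembling weakly in tissue. Insist on particles, and it never reaches an animal.

Likewise, absorbance ratios are supposed to identify usable DNA. Soil-kit extracts of phenolic-rich roots can have dreadful ratios and still amplify, because what absorbs ultraviolet light needn't inhibit polymerase. In each case, a trait of typical successes has become an entrance requirement, and the exceptions are thrown out untested. Now to your project.

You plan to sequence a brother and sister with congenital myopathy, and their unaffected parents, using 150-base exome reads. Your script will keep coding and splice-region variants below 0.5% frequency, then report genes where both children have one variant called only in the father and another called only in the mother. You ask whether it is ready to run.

Your last condition is an entrance requirement too. It treats being detected as the same thing as being present, so whatever is hard to detect gets excluded. A parental call is your scattering signal or purity ratio, and a true carrier can lack it, particularly where repeats confuse alignment. You could read both causal variants perfectly in both children and still report nothing. Unlike the vaccine developer, though, you can begin checking rejects with data already in hand.

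So change the order before running. Collect every gene in which the children share at least two rare heterozygous variants, with no parental conditions. Label each variant as called in the father, mother, both or neither. Put pairs with one from each parent on top, but keep those marked "neither" and open the family's alignments, comparing alternate reads, depth, strand balance and nearby indels. Reject on inheritance only when the reads justify it, and confirm what remains by Sanger sequencing in all four.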